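Anyone filming cells in a fly pupa would assume that a fluorescent actin marker simply shows them moving. Yet Utrophin-GFP slows migrating fat cells, probably by stabilizing their actin, and GMA-GFP alters their speed even though the pictures look normal.

Likewise, a genetic line used to light up fly neurons can apparently shorten their branches, possibly through toxicity. You can find the same bright, stunted cell in brain after brain. In both cases, the tool changes its subject while delivering an excellent signal.

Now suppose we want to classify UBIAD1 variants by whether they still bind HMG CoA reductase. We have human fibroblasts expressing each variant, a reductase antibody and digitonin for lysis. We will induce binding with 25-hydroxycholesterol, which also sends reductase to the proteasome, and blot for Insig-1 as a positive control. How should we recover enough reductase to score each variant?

Whatever we add to save the bait will be working inside living cells, as those labels do, and every sample will inherit its effects. The tempting addition is the proteasome inhibitor MG-132, and our equivalent of the beautiful image would be a heavy reductase band.

Flies cannot tell us which way binding will move. That comes from thin evidence in fibroblasts: MG-132 preserves reductase and raises bound Insig-1, but lowers bound UBIAD1. With our controls looking better than ever, we could classify a weakly binding variant as unable to bind.

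So save the bait by harvesting early. Deplete sterols for 16 hours, give vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes without inhibitor, and lyse cold in 1% digitonin. Use more cells if necessary, and divide each UBIAD1 signal by the reductase precipitated. If a variant has failed only under MG-132, test it with and without the drug before classifying it.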